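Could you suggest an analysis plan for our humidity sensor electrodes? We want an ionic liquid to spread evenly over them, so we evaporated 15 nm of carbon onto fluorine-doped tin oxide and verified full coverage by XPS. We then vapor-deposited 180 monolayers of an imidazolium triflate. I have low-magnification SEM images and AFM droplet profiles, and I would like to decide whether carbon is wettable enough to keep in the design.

First check that the carbon survived. Ionic liquids can displace or lift evaporated carbon, so your earlier XPS cannot show what the droplets now sit on. Inspect between them by SEM at 20,000–100,000× for oxide grains and retracted carbon, then check suspect patches for AFM steps near 15 nm. On indium tin oxide, expect 20 nm coatings to open by roughly 100–200 monolayers, but your electrodes need their own limit. Repeat at 25, 50, 100, and 150 monolayers, and judge wetting only at doses that leave the coating intact, away from its edges.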